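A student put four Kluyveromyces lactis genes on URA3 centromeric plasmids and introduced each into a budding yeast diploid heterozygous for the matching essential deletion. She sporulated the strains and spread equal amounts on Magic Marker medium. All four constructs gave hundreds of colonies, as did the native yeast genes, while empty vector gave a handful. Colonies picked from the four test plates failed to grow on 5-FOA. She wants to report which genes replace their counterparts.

**When does this kind of plating mislead?**

It can miss real rescue, perhaps because background hides weak growth. Constructs that resemble empty vector or look ambiguous therefore need tetrad dissection before rejection.

**Does that apply to any of her constructs?**

No. Each gave a clear excess of colonies, and failure on 5-FOA confirms plasmid dependence.

**What should she report?**

She should report that all four complement by plating, and she needs no dissection. Experience with the assay differs among labs, so she should check each call against its own controls, which here agree.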